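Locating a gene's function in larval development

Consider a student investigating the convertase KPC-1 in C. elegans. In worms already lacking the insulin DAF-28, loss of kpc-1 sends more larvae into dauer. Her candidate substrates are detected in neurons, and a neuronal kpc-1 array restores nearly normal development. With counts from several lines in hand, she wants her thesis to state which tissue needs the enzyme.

Her result establishes that neurons are an adequate source, but other tissues may serve equally well. Convertases enter the secretory pathway and may reach precursors after release. In dauer assays, intestinal expression can match or exceed neuronal rescue even when the substrates appear to be neuronal. This rests on narrow evidence, and extracellular cleavage remains an inference. For other phenotypes, laboratories find rescue confined to particular neurons, and the difference is unexplained. Each investigator must therefore test the phenotype at hand.

Express the enzyme in neurons, in intestine and in a tissue where a genomic reporter shows none. Use non-transgenic siblings as negative controls, since any tissue might rescue. Divide the drop in dauer frequency produced by each transgene by the gap between the double mutant and daf-28 alone. Compare these fractions only after checking expression levels.

The decisive experiment is to remove endogenous kpc-1 from one tissue at a time in the daf-28 background, supported by single-copy rescue. The thesis can claim a neuronal requirement if neuronal removal raises dauer frequency.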